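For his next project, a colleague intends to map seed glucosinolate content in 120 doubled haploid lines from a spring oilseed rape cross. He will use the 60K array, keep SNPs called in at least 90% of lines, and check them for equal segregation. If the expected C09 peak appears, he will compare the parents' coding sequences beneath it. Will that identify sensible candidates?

It could miss a lost segment. An A-subgenome duplicate can replace C sequence while a SNP there segregates perfectly. That is documented on C05 and worth checking on C09. He should recover the discarded markers and look for neighbours failing together in one parent and roughly half the progeny. He should score any such block as present or absent and test it against glucosinolate content. Next come read depth, expecting about zero on C and double on A, and sequencing of both junctions. If these confirm replacement, he should list the deleted and duplicated genes as candidates.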